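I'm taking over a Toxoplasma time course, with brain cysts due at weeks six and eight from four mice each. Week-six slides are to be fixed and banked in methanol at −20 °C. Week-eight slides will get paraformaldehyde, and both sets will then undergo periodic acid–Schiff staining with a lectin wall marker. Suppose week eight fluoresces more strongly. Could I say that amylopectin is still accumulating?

The preparation changes partway through my series. Whenever that happens, any effect of preparation on the signal is folded into the apparent effect of time.

My earlier cysts get the methanol treatment, which is known to give weaker fluorescence, though nobody knows why. Their depressed baseline could create a rise or conceal a real fall. Trends survive when all the slides go through methanol, but that won't rescue a mixed series. So I couldn't claim accumulation.

Presumably the alcohol is meant to stop leaching during the wait, but amylopectin granules don't dissolve in water. I'll fix both harvests in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and store them in PBS at 4 °C. Since shelf life in buffer isn't established, I'll also split one preparation to compare brief storage with the two-week wait.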